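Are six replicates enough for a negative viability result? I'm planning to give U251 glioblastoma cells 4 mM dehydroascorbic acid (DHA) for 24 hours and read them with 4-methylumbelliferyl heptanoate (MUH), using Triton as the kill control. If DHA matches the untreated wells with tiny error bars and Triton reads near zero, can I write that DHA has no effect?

Your Triton control only proves that MUH sees a near-total kill. In glioblastoma cells at your DHA dose and time, MUH stays almost flat while sulforhodamine B (SRB) protein staining drops by up to roughly half. More replicates won't fix that.

Right after reading MUH, wash the same wells twice with cold phosphate-buffered saline, fix with 10% trichloroacetic acid (30 minutes, 4 °C), and run SRB. Report both as percentages of untreated. If SRB alone falls beyond replicate scatter, write that DHA reduces attached cell protein.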